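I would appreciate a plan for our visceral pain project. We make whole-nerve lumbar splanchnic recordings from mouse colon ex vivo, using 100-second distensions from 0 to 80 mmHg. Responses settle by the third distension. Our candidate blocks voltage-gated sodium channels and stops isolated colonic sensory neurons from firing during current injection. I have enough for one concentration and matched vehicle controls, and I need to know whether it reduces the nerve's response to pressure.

Keep your present distensions. They become a problem when a drug acts through neuropeptide release or signalling, because so brief a stimulus recruits no detectable substance P component. Such drugs call for a slow fill to 120 mmHg over about 10 minutes. Your candidate blocks the channels that generate spikes, so it has a target in every response, whether or not any peptide is released.

1. Suppress contractions with atropine and nifedipine at 10 µM each.
2. Repeat your distension at fixed intervals until the responses settle, and take the last as the baseline.
3. Apply candidate or vehicle in separate, randomly assigned preparations, and allow the same equilibration time for both.
4. Repeat the distension with treatment still present.
5. Subtract resting firing, express the result as a percentage of the baseline peak increase, and compare the pressure-response curves and their areas between groups.

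Check that the volume needed to reach each pressure is unchanged, and look for recovery after washout. A fall beyond that seen with vehicle, at unchanged compliance, supports reduced afferent excitability.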